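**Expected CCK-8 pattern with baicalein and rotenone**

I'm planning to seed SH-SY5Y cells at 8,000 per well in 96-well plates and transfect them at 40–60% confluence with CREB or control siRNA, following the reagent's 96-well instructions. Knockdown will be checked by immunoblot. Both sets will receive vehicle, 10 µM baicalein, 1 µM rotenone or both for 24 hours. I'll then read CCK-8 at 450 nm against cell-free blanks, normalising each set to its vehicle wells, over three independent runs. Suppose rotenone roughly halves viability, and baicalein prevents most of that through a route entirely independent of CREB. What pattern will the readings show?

Your comparison depends on what cancels when each set is divided by its own vehicle wells. Transfection can cost some cells, but both sets receive the reagent, and any baseline loss from CREB depletion also affects that set's denominator. To mimic lost protection, the toxicity would have to interact with the treatments, or leave so few cells that the signal approaches the blank. CREB depletion could somewhat increase sensitivity to rotenone, but your rotenone-only wells would reveal that, and routine transfection is unlikely to erase a large, CREB-independent rescue.

Something that would not cancel is direct reduction of WST-8 by baicalein, since the vehicle wells lack this reducing flavonoid. However, 10 µM yielding an equivalent amount of formazan would add only roughly 0.1 absorbance units, and probably much less after a day of oxidation in medium. Against a typical vehicle signal near 1, that is too little to account for the rescue. Including baicalein in some cell-free blanks would measure it.

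You should therefore see essentially the same pattern in both sets: vehicle at 100%, baicalein alone near 100%, rotenone near 50%, and the combination at roughly 85–95%. Raw absorbances may be lower with CREB siRNA, but the gain from adding baicalein to rotenone should persist. With knockdown confirmed by your immunoblot, that would indicate that protection does not require normal CREB levels.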